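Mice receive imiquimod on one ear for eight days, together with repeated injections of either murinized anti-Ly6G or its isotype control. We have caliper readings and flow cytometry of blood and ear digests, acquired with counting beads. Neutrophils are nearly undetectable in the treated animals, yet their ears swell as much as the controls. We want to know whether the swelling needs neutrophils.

Calling neutrophils dispensable assumes that nothing else changed. Suppose, roughly, that Δswelling = aΔN + bΔM, where N and M count neutrophils and monocytes. This antibody can make ΔM positive while ΔN is negative, so the terms could cancel. Isolating a requires ΔM ≈ 0.

Therefore, calculate depleted-to-control monocyte ratios, with confidence intervals, per microliter of blood and per ear. If monocytes rose, repeat with another regimen, such as the less efficient rat 1A8, verifying stable monocytes and substantial skin neutrophil loss. Compensation is unproven, but only then does Δswelling ≈ aΔN follow.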